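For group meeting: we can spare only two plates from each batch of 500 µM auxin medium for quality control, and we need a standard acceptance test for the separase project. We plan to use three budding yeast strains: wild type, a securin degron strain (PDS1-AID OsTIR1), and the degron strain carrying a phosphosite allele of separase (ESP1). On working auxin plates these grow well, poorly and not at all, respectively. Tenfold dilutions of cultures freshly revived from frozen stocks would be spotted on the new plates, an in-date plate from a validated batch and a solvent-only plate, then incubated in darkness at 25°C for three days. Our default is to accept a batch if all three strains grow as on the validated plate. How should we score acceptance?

What you need to know is whether enough active auxin reaches the cells to give your usual phenotypes, without the medium harming them for some other reason. Auxin could be omitted, degraded by hot agar or light, or added in excess, so it is worth seeing what each failure would look like.

With little or no active auxin, securin would persist, and both degron strains would grow better than on the validated plate. Partial loss is harder, because the separase mutant might still fail to grow and so look reassuring. However, your rule also requires the degron-only strain to match. Its poor growth can shift in either direction, and the dilution series lets you see a substantial shift. A modest concentration error could pass if degradation is near saturation, but a batch that reproduces both the partial and the lethal phenotype is doing the job you need.

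A toxic or badly made medium could also stop the mutant growing, but it should show up as weaker growth of the wild type or the already struggling degron strain. A dead inoculum could mimic auxin sensitivity, but the solvent-only plate would expose it. Suppressors or loss of OsTIR1 function could mimic weak auxin, but fresh revival limits that risk, and the same culture would also misbehave on the validated plate.

The reference itself could fade, although it is in date and you know the pattern it must show, so a meaningful loss would be visible. Darkness limits breakdown during the test, and incubating everything together at 25°C removes temperature and timing as explanations for a difference. Two plates cannot certify every plate poured, but errors in the stock or preparation of a mixed batch are shared, and those are what batch testing is for.

Your default is therefore sound. Accept a batch when both new plates match the validated plate at three days in last growing dilution and approximate colony size, with wild type growing well, the degron strain poorly and the separase mutant not at all. The run counts when the validated plate shows that pattern and all three strains grow on solvent alone. I would adopt the test as you have designed it.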